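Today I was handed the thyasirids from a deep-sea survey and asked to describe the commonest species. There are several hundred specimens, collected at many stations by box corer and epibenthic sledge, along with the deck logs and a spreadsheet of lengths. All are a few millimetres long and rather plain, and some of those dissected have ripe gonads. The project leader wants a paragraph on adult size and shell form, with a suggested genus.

Above all, I need to look for large individuals in samples that dug deeply and brought up plenty of sediment. I will ask for mud-filled trawl catches, including older regional collections, and check whether big shells were sorted as another species. If deeper core layers survive, I will sieve them separately.

Simply quoting the spreadsheet maximum would lean on stations that all share one bias. Sledges skim, while cores cover little area and are often sieved only to 20 cm. More of these would add little. Ripeness will not help either, because bivalves can grow and change shape after maturity.

That leaves five tasks.

1. I will tabulate sizes by gear, with penetration, sieved depth and area from the logs.
2. I will calculate 3/A, the approximate 95% upper density limit when a total cored area A yields no large animals. Three square metres would still allow one per square metre. Patchiness loosens that bound, and it does not cover unsieved depths.
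3. I will lay out a growth series and plot proportions against length. Young shells can be less angular, with a fainter lunule, posterior sulcus and sculpture, and their lateral pouches can be less lobed, all of which could suggest the wrong genus. If shape is still changing at my largest size, I cannot call it final.
4. I will link any larger candidates to my series by prodissoconch size and sculpture, or by DNA.
5. I will report maximum and ripe sizes separately. Lacking deep, bulky samples, I will write: "Examined shells reach X mm and are ripe at Y mm. The gear may have missed larger animals, so full-grown size and form are unconfirmed."

Bigger adults are only a possibility. The field evidence is sparse and gives no correction factor, and burial, rarity and patchiness are untested explanations. Many species truly are minute, and the same ceiling in deep hauls would make me much more confident that this one is.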